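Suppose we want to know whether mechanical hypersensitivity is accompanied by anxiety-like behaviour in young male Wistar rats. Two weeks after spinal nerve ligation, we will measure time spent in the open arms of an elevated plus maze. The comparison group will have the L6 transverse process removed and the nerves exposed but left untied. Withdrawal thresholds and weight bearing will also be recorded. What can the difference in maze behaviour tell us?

Let L, S and N be the mean changes in mechanical responsiveness of ligated, sham and naive rats. Then L − S = (L − N) − (S − N). The planned contrast represents hypersensitive versus normal animals only if S − N is negligible.

At two weeks, at least some shams of this kind exceed naive rats in operated-side hyperalgesia, with no detectable difference in threshold or weight bearing. Since laboratories disagree in their findings, we must estimate S − N ourselves. That requires age-matched naive rats on the same schedule.

A threshold locates the force at which withdrawal begins. Two rats can share that point and react very differently beyond it, so we need a range of forces. One usable choice is filaments from 0.008 to 100 g, applied to the sole in rising order, five times each, at least 5 s apart. Run it at baseline and endpoint, with the endpoint session after the maze because the stimuli are painful.

A yes-or-no record stops being informative once every application causes withdrawal, so we need grades. Assign 0 to no response, 1 to slight leg muscle contraction without movement, 2 to withdrawal, 3 to moving the body away, and 4 to licking or biting the paw. Scars reveal surgery, so use coded videos with backs concealed.

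To isolate the stronger responses, plot mean grade against force and define A as the area above both the preoperative threshold force and grade 1.2. Rats start at different levels, so calculate A(endpoint) − A(baseline). Keep its sign, because truncating at zero turns random variation into apparent gain.

Finally, "negligible" needs a bound, M, chosen from naive test-retest variability. If L is high, showing that the assay works, and the upper confidence limit of S − N is below M, we treat shams as recovered on this measure. Otherwise, we analyse the maze against both controls and interpret ligated versus sham as the added effect of tying the nerves.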